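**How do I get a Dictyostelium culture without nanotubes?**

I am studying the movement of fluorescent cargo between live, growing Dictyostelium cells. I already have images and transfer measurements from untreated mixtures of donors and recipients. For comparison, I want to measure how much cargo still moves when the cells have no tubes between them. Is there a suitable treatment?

The usual first choice is latrunculin, but it backfires here. Dictyostelium builds tubes in 5 µM latrunculin A, and 10 µM latrunculin B increases them around 25-fold. Microtubules may support them once actin is disrupted.

Apply 50 µM cytochalasin D for 20–60 minutes, then image live without washing it out. This isn't widely replicated, and untreated tubes are rare, so verify it against vehicle, latrunculin B alone and both drugs together, keeping DMSO equal. Accept your control when tubes are plentiful with latrunculin alone and undetectable wherever cytochalasin is present.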